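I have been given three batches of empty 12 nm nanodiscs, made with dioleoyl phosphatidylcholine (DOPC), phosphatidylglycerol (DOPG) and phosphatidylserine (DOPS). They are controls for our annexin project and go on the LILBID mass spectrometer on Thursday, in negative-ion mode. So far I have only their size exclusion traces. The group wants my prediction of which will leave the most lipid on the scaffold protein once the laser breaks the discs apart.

My prediction is a tie, at roughly twenty lipids per scaffold by peak width. I could argue that PG and PS should win because salt bridges and hydrogen bonds strengthen without water, but those headgroups bring no extra retention in LILBID. The scaffold mostly touches tails, which is a plausible though untested explanation. A smaller scaffold or short saturated PG would lower the count, whereas PC stays high even with short chains. My batches share both chains and size.

First I need to see a single symmetric peak in each trace. Then I will exchange into 50 mM ammonium acetate near pH 7, raise the laser energy until monomers show resolved adducts, and keep that setting for all three.

Using full widths at half maximum on a mass axis, I will calculate N = (lipid-bearing monomer width − bare scaffold width) / lipid mass, and check it against the adducts. Absolute values may differ on our instrument. A gap of one or two lipids stays a tie unless replicates separate the batches.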